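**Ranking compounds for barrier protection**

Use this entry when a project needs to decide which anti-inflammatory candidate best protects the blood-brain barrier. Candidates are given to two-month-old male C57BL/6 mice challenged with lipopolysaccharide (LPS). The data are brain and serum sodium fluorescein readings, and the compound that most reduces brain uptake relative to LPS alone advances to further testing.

1. Inject LPS at 2 mg/kg intraperitoneally, one hour after dark begins, two days running. Ranking requires consistent leak in surviving animals.
2. Do not substitute one larger injection. Around 3 mg/kg may leave little leak to prevent, while 5 mg/kg can kill mice and bias the ranking.
3. Assay fluorescein 24 hours after the final injection, when leak should be present.
4. Before screening compounds, run this schedule on a small cohort and confirm survival and uptake above vehicle levels, because the model does not perform alike in all laboratories.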